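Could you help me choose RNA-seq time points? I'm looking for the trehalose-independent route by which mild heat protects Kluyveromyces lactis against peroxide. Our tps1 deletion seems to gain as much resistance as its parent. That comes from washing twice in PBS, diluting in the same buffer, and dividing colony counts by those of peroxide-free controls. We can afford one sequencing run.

Confirm that this route exists before paying to sequence it. Your washes may kill the deletion strain osmotically, and peroxide-free controls cancel that loss only if peroxide leaves fragility unchanged. Heat could therefore appear protective just by helping injured cells endure PBS.

The evidence comes from Candida, so check your own strains. Plate every treatment after 20 minutes in PBS, medium or 1 M sorbitol. If sorbitol matches medium, repeat the assay using it throughout, with peroxide titrated separately for each strain. Choose time points only if the mutant's protection persists.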